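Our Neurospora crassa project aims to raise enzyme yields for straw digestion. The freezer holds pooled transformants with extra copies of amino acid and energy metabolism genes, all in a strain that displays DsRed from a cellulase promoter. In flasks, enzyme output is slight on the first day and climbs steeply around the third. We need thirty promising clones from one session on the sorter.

1. Induce pregrown library and parent on 2% microcrystalline cellulose for about 72 hours. Overnight germlings are easier to sort, but they secrete so little that extra metabolic capacity probably gives no visible advantage.
2. Release protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in buffer containing 1 M sorbitol, because intact mycelium blocks the nozzle.
3. Filter, then compare fluorescence with reporter-free protoplasts. Usable DsRed signal survives digestion in Trichoderma, but this needs confirming in Neurospora.
4. Gate on cells brighter than the parent. If the populations coincide, harvest later, since the timing rests on limited evidence.
5. Deposit ninety cells individually, at low pressure, into minimal medium with 2% glucose and 1 M sorbitol. Roughly two-thirds may die.
6. Allow 96 hours at 28 °C for regeneration, then sporulate on agar.
7. Compare day-five endoglucanase with a marker-matched parent and random picks, because brightness does not prove secretion. Divide by mycelial protein, as leftover cellulose distorts dry weight.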